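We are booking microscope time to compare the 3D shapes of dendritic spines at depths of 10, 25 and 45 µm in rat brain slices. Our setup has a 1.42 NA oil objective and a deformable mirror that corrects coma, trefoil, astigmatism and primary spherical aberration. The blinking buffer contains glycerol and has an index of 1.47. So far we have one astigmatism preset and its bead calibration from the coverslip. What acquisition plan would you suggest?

Prepare a separate astigmatism amplitude for each depth. Your mirror leaves higher-order spherical aberration behind, which increasingly suppresses ellipticity. With one preset, deeper spines would look flatter for purely optical reasons. New calibrations alone would leave z noisy, since axial error is roughly the uncertainty in the width difference divided by its slope against z.

First, simulate the point spread function, preferably vectorially, at each depth d. Use the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], where ns and ni are the sample and oil indices and ρ is normalized pupil radius. Refocus and remove only your corrected modes. Then sweep the astigmatism, fit the simulated spots with your localization software, and tabulate the amplitude that reproduces your bead curve.

At the microscope, measure depth, pre-correct spherical aberration, optimize on blinking molecules and add the tabulated amplitude. Before long recordings, check that stage steps, scaled for focal shift, return matching z shifts. Avoid going much beyond 50 µm, where background can limit correction and detection regardless of astigmatism.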